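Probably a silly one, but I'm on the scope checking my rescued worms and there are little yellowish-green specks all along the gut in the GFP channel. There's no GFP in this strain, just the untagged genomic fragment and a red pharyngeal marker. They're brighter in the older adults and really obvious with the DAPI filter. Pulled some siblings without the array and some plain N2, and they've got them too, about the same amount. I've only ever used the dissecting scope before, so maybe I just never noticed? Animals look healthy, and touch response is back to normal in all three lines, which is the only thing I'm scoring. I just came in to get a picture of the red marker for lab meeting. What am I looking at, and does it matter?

Those are gut granules, and they're completely normal. They are lysosome-related organelles in the intestinal cells, and their contents fluoresce naturally, brightly under DAPI excitation and yellowish green through many GFP filters. Gut autofluorescence is usually stronger in older adults, and a compound scope collects much more light than a dissecting scope, so it's easy never to have noticed it.

It doesn't matter for your rescue. Seeing the same amount in N2 and in siblings without the array shows that it has nothing to do with your transgene, and it has no bearing on the touch response.

For the picture, choose an L4 or young adult, since older guts can glow a little in red too. Set the exposure so the pharynx isn't saturated, and overlay the red channel on a DIC or brightfield image so people can see the outline of the head.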